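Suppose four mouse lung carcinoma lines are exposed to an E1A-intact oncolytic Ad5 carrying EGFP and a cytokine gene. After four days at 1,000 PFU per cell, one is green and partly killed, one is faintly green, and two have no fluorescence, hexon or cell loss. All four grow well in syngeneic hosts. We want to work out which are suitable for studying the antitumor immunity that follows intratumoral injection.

Begin with how the observations arise. The virus enters, delivers its genome to the nucleus and expresses E1A first. Abundant hexon, progeny and lysis depend on later events, and detectable transgene has its own expression requirements. Mouse cells can stall after the early stage. Thus, a dark well may contain either uninfected cells or cells expressing E1A.

Immune effects need not await the later events. Dark, surviving cells can display more MHC I and CD80, and their tumors can respond. Selection must therefore rest on E1A, which separates the two possibilities. The procedure follows from this.

1. Entry varies with dose, so test 0, 10, 100 and 1,000 PFU per cell as starting points, beside a permissive human line.
2. The signal must be newly made, so compare E1A blots at 24 and 48 hours with an immediately washed sample. Check faint bands by RT-qPCR with a no-reverse-transcriptase control. Viral DNA is insufficient because bound particles also contain it.
3. New E1A demonstrates entry, so keep every line that shows it. Drop a line only when the highest dose is negative and the human control is positive.
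4. Entry does not ensure lysis, spread or payload activity, so follow EGFP, cytokine, hexon and viability through day four to learn what each line can model.
5. Surface changes can occur without fluorescence, so never gate on EGFP. Stain live cells for MHC I and CD80 at about 100 PFU per cell while E1A is detectable. In three independent experiments, calculate fold change = (treated median − treated background) / (mock median − mock background).
6. Culture cannot establish efficacy, so compare vehicle, live virus, UV-inactivated virus and unarmed vector in immunocompetent mice. Start with five intratumoral doses of 7.5 × 10^8 PFU, and deplete CD8 cells to test immune dependence.

This reasoning has support from only one line and backbone, so each pairing needs testing. E1A is not a proven cause of the immunity, and the screen cannot be used for E1-deleted vectors.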